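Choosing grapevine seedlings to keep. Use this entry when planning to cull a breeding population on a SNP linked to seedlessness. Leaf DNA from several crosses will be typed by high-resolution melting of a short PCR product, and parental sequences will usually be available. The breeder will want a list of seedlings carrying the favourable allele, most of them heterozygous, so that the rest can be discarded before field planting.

The usual practice is to check the primers' 3' ends and cull on the automatic calls, which overlooks variants under the rest of each primer. Even at the 5' end, a second heterozygous site can distort a heterozygote's curve, putting a wanted seedling at risk. This is known in pummelo and should be checked for in grapevine.

1. Align the parental sequences and keep both primers free of known variants from end to end. This is the main precaution, and it is cheapest before ordering.

2. Design spare linked markers, so that losing one does not delay planting.

3. Screen about two dozen vines covering all crosses, reading normalised and derivative curves. Keep watching afterwards, since a panel can miss rare shapes.

4. Sequence members of every curve group with outside primers. Include apparent homozygotes, because outright loss of an allele would mimic them, though it has not been demonstrated in these assays.

5. If there is more than one heterozygote shape, withhold those calls and keep the plants. Repeat them beside a normal heterozygote and both homozygotes, since a one-off fault requires no redesign.

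6. Replace the marker if the shape persists. The likely cause is under-amplification of one allele, but an extra locus copy remains possible, and replacement suits either.

7. If no spare will serve, use outside primers to sequence about 500 bp centred on the SNP in the unusual vine and controls. If it is a heterozygote with a 5' variant, shorten the primer past that position, leaving its 3' end intact. Trimming is only a first thing to try, so test all four samples in triplicate with each primer version separately.

8. Validate the shortened primer on the panel if the heterozygotes agree within replicate scatter only after trimming and remain separate from both homozygotes. That outcome points to the mismatch, as an extra copy would still amplify. Otherwise, genotype by sequencing.

9. Culling cannot be undone, so discard seedlings only on calls from a validated assay or from sequence.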